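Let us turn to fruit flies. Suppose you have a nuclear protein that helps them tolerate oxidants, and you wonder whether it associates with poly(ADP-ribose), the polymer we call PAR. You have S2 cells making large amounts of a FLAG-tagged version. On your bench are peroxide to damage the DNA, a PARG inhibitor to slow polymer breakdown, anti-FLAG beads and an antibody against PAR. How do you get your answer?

Measure total PAR before you precipitate anything. Compare overexpressing and tag-only cells, with and without peroxide, under PARG inhibition. Why? A protective protein in excess can eliminate the very ligand you are seeking. Human CHD6 largely does so despite the inhibitor, which only protects polymer already made. We don't know whether your fly protein behaves similarly. If induction holds, go ahead and immunoprecipitate. If it crashes, bring your own polymer: put biotin-PAR on streptavidin beads, add extract, wash, and probe for FLAG. Run biotin-only beads, tag-only extract and a known binder alongside.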